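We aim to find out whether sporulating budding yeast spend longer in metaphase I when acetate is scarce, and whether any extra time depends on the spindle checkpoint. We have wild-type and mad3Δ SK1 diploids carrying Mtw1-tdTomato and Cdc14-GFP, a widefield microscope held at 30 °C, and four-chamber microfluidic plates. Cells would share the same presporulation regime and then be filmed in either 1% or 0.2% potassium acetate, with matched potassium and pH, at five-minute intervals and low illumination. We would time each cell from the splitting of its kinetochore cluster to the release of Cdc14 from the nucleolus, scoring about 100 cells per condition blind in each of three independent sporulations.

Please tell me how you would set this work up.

The part of this design I trust least is the assumption that 0.2% acetate will be scarce. It is about 20 mM, which a dense flask culture can draw down, but a few perfused cells receive fresh medium far faster than they consume it. Both concentrations might therefore satisfy them, and equal timings would be misread as showing that shortage has no effect. I can't predict where limitation begins in your chambers. Much lower concentrations carry the opposite risk, since few cells would enter meiosis and you would time an unusually well-provisioned minority.

The measurement itself looks sound. Five-minute frames are coarse for one cell but adequate for comparing hundreds over a stage lasting tens of minutes. Your interval includes prometaphase, which is appropriate because the checkpoint acts then, and it excludes any delay in entering meiosis. Matched potassium and pH remove the obvious chemical confounders, while low illumination makes light damage an unlikely explanation for a difference. Losing Mad3 may shorten the interval even in ample acetate, but your four conditions allow for that.

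I would first film wild-type cells in one plate at 1%, 0.2%, 0.05% and 0.01% acetate, using the intended flow and loading density, and count divisions and spores per ascus. Keep 0.2% if it shifts asci towards fewer spores, and otherwise take the highest concentration that does so while leaving plenty of cells dividing. Then run your design as written, with all four conditions on each plate and the three sporulations as replicates. Checkpoint dependence would appear as a low-acetate delay in wild type that shrinks or disappears in mad3Δ.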